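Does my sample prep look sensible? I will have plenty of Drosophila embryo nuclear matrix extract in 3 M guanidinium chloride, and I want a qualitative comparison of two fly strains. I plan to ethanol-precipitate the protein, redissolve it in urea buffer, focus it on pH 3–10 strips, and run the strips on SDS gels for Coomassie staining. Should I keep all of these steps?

Yes, keep them all. Precipitation can be an unnecessary expense of time when abundant fly matrix extracts in about 3 M guanidinium go onto an ordinary one-dimensional Laemmli gel for qualitative work. Those can be loaded directly, provided you match the salt and pause to flush the wells and change the buffer.

Your proteins go through isoelectric focusing first, and molar salt prevents focusing. The cleanup is therefore essential. Precipitate, wash the pellets well, redissolve in your urea buffer, and run the 2D gels as planned.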